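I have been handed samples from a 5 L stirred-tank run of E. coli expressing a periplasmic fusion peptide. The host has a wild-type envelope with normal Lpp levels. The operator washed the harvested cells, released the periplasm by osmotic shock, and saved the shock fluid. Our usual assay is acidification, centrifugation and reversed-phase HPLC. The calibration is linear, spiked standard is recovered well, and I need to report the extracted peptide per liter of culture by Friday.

My first question is whether the peptide is free in solution when I add acid. I would doubt that for reactor supernatant after strong Lpp depletion. Those cells shed outer membrane vesicles, which probably enclose the product, so HPLC can miss almost all of it despite a good spike. In that case I would quantify SDS-treated whole supernatant on a Tricine gel before trusting the column.

This host has normal Lpp, however, and my material was released from washed cells by osmotic shock. The cause of that heavy shedding is absent, and I am measuring ordinary soluble periplasmic contents. A free standard is a reasonable stand-in for them, so I have no reason to switch to less precise densitometry.

I will acidify, clarify and inject as usual, with blanks and replicates. I will convert the intact peak area to concentration, correct for dilution, multiply by the shock fluid volume and divide by the culture volume harvested. That is the figure I will report on Friday.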